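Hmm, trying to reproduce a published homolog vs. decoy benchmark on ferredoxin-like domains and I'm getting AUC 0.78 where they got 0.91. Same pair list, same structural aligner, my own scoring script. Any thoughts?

My best bet is that you're ranking on a different score from theirs. Raw scores, RMSD, Z-scores and TM-scores behave quite differently on domains this small, and normalising by the shorter, longer or mean length also matters. Recompute the AUC for each variant from your existing output and see whether one lands near 0.91. If the aligner is flexible, its RMSD may be measured after bending, which flatters decoys, so also try RMSD from one rigid fit of the same matched residues in the original coordinates.

If none comes close, check these in order:

- Failed or misparsed alignments may have been dropped or set to zero. Count the scored homologs and decoys, check that scores join to labels by pair ID, and treat failures as the authors did.
- They may have averaged AUC per query or superfamily while you pooled all pairs. Try both, using scikit-learn's roc_auc_score to check your arithmetic and tie handling.
- Your coordinates may differ, especially if you used whole chains instead of trimmed domains. Compare residue counts, and use their database release for boundaries and labels.
- The aligner version or flags may differ, so match both.

If they published per-pair scores, plot yours against theirs first. Length-dependent disagreement suggests normalisation, a cluster of outliers suggests parsing or inputs, and matching scores put the fault in the labels or AUC calculation. Otherwise, inspect the raw output for your ten worst homologs and ten best decoys. If the gap survives that, ask the authors for their script and scores.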